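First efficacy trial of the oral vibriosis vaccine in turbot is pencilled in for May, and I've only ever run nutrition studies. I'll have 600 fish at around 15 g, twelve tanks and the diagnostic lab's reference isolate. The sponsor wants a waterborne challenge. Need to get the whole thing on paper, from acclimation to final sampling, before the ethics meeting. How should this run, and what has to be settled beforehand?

I'd reserve 120 fish for a dose-finding pilot and randomise 480 into six vaccine and six placebo tanks, challenging four per group and mock-challenging two.

- Acclimate and health-screen for two weeks at 16 to 18°C.
- Feed vaccine to the sponsor's schedule, recording intake, then allow about 500 degree-days.
- Meanwhile, pilot the bath in separate tanks, targeting 60 to 70% of controls reaching endpoint.
- Challenge, then check blind at least twice daily for 21 days, culturing casualties.
- Sample serum and gut before vaccination, before challenge and at termination. Report relative percent survival, with tank as the replicate.

Before ethics, settle humane endpoints, statistical power, pilot tank space, effluent disinfection and the isolate's serotype match. Ask when it last caused disease in turbot, because reference isolates can lose virulence.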